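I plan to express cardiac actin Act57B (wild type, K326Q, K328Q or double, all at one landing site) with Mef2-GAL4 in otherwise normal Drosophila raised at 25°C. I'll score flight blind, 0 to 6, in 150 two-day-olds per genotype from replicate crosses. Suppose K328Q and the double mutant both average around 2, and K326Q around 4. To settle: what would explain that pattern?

Lysines 326 and 328 lie on the actin surface, where their positive charges attract acidic residues of tropomyosin and help hold it in the position that blocks myosin at rest. Glutamine removes that charge, much as acetylation does, and should weaken this inhibition. Indirect flight muscle is particularly vulnerable because it depends on finely poised stretch activation, and poorly restrained myosin can tear its fibres.

One concern is that flight muscle normally uses Act88F, so adding Act57B might itself impair flight. However, the isoforms are very similar, endogenous Act88F remains abundant, and all four transgenes share a driver and landing site. Any isoform penalty is therefore common to them and cannot by itself produce a two-point gap between mutants. The wild-type transgene measures that penalty directly. Its score would have to fall to about 4 to erase the apparent K326Q defect, and even then the K328Q defect would stand.

Another concern is that the double mutant might match K328Q because the assay has bottomed out. A mean of 2 leaves room to fall, so a hard floor is unlikely, although a coarse flight score could hide a small additional effect.

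The likeliest explanation is that the charge at K328 matters more than that at K326 for keeping tropomyosin in its inhibitory position. Assuming the wild-type transgenic flies score near normal, K326Q causes a mild loss of inhibition, while K328Q disrupts the same interaction enough that removing K326 adds little. The expected consequence is poor relaxation, hypercontraction and fibre damage. K328 also contributes to myosin binding, so the flight scores establish the ranking more firmly than the mechanism. Torn or bunched fibres under polarised light, rescued by reducing myosin, would confirm excessive force as the cause.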